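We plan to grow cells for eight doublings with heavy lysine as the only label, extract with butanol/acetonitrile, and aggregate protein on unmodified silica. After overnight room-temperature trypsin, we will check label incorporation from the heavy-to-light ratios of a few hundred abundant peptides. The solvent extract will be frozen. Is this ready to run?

**Best answer:** The usual concern is heavy arginine turning into proline, but you label only lysine.

Digesting a compact deposit can leave its interior unsampled, rather as microbes probably stay hidden in coarsely ground kidney stones. On these beads, overnight digestion identifies about a fifth fewer proteins than rapid trypsin at 60 °C, possibly through poor access, and its low missed-cleavage rate conceals the loss.

To mislead you, however, that loss would have to change a ratio within a peptide. Heavy and light forms aggregate and digest alike, so incomplete recovery reduces both together, and you need only abundant peptides. Digest overnight as planned, and calculate incorporation as heavy signal divided by heavy plus light.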